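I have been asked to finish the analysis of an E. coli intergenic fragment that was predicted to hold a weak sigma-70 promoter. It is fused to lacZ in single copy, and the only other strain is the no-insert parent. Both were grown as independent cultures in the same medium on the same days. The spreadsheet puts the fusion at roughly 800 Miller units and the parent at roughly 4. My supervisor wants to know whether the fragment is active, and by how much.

Is the parent good enough as a blank? It can mislead when a fusion reads within a few-fold of it. An insert may change read-through or transcript stability, so the fragment's own background can sit below the parent's, and a faint promoter can hide in the gap. In that range I would need the same fragment with its −10 elements disabled by point mutations before I could make a call.

This fusion, though, reads about two hundred times the parent. If its true background were zero, or double the parent's, my answer would move by about half a percent. No plausible shift of a few units could change the conclusion, whatever the prediction said about weakness. I have no reason to build mutants just to set a baseline.

I will subtract the parent mean from the fusion mean as usual. For the standard error, I will square the two standard errors, add them and take the square root. I will report the fragment as clearly active in this medium, at roughly 800 Miller units.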